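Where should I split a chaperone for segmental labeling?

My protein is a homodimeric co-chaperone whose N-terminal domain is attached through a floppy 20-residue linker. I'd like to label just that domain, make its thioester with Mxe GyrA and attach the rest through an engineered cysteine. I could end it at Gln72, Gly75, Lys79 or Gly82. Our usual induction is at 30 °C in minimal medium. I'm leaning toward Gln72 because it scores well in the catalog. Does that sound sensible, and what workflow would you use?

I would pick Gly75 and clone Gly82 alongside it as insurance.

Residues that cleave easily on the column can also react with water inside E. coli. At your temperature, Gln, Lys or Arg may cost you nearly half the labeled domain before you harvest, and the hydrolyzed material cannot ligate. Glycine tends to hold that loss to around a tenth or below, while thiolyzing better than its reputation suggests. It may also ligate better than Gln, although support for that is thin. You need to maximize the whole product: amount expressed × fraction surviving to harvest × fraction thiolyzed × fraction ligated.

People's results with glycine do vary, so run everything once in ordinary medium. Induce at 25 °C for roughly six hours and run a gel without DTT or mercaptoethanol. Let A be the free intein's band intensity divided by its mass, and B the same for the fusion. Your loss is A/(A + B). If it is large, change junctions or drop to 18 °C, judging by intact fusion per liter because cold cultures make less.

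Capture on chitin in thiol-free buffer. Then add 200 mM MESNA in enough HEPES to hold pH 7.4, and leave it at room temperature for 12 hours minimum. Run some beads on a gel to see what stayed uncleaved, and confirm the 124 Da gain over the free acid.

Inspect the cysteine partner as well. Ssp DnaB fusions can lose anything from nothing to everything in cells, so protease cleavage may serve you better.

Try the ligation at 1 mM, or as close as solubility permits, before spending on isotope. Square the efficiency to estimate complete dimers, meaning that 60% would give you 36%. You can recover unreacted pieces and ligate again. Afterward, assay co-chaperone activity to make sure the mutation is harmless.

Should both halves be soluble yet refuse to join, consider in vitro trans-splicing with a split intein, accepting several extra linker changes. Don't carry the glycine advice over to different inteins or structured sites.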